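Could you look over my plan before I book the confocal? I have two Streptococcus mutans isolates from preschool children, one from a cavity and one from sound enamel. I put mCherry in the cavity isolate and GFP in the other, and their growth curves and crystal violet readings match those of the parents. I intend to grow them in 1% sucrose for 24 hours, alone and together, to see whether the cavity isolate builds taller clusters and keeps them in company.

First make the opposite color of each isolate. An mCherry construct can make one isolate clump and leave another unchanged, so your clusters could come from the label. Growth curves and crystal violet cannot exclude this, because neither measures shape. The evidence is only qualitative, so check your own strains.

Image all four singly beside both unlabeled parents, with one spectrally separate counterstain, in three independent experiments. Discard any whose architecture consistently differs from its parent's beyond replicate variation. Choose your pair from those remaining, and run both color assignments if all pass.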